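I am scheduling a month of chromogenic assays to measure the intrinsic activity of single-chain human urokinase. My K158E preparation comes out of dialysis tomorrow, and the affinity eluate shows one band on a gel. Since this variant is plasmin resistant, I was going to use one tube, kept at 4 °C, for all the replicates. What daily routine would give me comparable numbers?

Add benzamidine to 10 mM tomorrow, in PBS at pH 7.4, and remove it from one aliquot by size exclusion right before every session. Resistance to plasmin does not make the site uncleavable. Urokinase itself seems to cut after Glu158 even in the cold, so an unprotected tube can accumulate active enzyme that you would mistake for zymogen activity.

Do any concentrating ahead of the column, and separate the protein fully from the inhibitor, which otherwise slows the reaction. Without delay, measure 100 nM protein against 50 µM substrate at 37 °C, beside a blank and two-chain urokinase. Never save the exchanged material.

Check each day's sample on gels. Reduction releases roughly 36 and 24 kDa chains from activated protein, whereas unreduced fragments around 38 and 20 kDa reflect a nonactivating cut at Lys135/Lys136.

The case for K158E activation rests on modest rate changes and mass spectrometry, and benzamidine has not been shown to protect for a whole month. Compare every session with your first, and start over if rates rise beyond replicate scatter.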